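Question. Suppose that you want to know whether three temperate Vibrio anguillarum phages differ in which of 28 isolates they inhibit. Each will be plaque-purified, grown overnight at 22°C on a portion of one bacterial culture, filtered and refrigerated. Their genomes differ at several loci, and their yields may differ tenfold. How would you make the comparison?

Model answer. These are separately prepared biological stocks, and such material can bring its past into an assay. Mice reared with vitamin A, for example, keep a protein that it induces for weeks after the responsible receptor is deleted. In these phages, the producing strain can shift spot-test range severalfold, despite identical genomes, CsCl purification and matching annotated restriction-modification systems.

To confound a comparison, however, the producing strains must differ. Here all three phages come from one culture, so an ordinary spot test is sound. Adjust the stocks to equal titre, spot them side by side in triplicate, and score clear, turbid and absent zones. Report reproducible differences as differences between the phages as grown on that host.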